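Enzyme assays of insect gut regions are meant to locate wood digestion. Grinding each region whole, however, credits its contents with wall enzymes that probably never touch food, and can reverse the regions' ranking. Whenever a method merges adjoining compartments, one inherits what belongs to the other.

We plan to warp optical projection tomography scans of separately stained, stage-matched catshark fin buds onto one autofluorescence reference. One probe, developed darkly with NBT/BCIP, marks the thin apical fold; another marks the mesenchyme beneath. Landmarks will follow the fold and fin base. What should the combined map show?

Here too, location is assigned across a narrow boundary, where signal can be credited to the wrong side.

| Role | Gut | Fin |
|---|---|---|
| True source | Wall | Fold |
| Wrongly credited | Contents | Mesenchyme |
| Merging step | Grinding | Imaging and warping |

Dark stain blocks the autofluorescence that guides landmarks. You might predict outward displacement and a gap, but in limb buds ridge signal maps inward, probably through poor landmarks and limited resolution. In fins, therefore, suspect a false band of coexpression.

Detect the fold probe with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde. This should reduce overlap, though warping still cannot reliably separate touching layers. Map markers known to occupy the two layers separately, treat overlap of similar depth to theirs as unresolved, and confirm coexpression in sections.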